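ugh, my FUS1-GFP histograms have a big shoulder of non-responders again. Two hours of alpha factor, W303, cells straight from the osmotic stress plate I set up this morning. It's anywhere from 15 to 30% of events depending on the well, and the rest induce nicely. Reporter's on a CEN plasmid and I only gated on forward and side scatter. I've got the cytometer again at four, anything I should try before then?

My first bet is plasmid loss, especially if this morning's medium wasn't selective. Dead cells are next, since scatter gates don't reliably exclude them, followed by delayed induction from the stress. If your osmolyte is sorbitol, suspect death more strongly, since 1 M with high-dose alpha factor can kill many cells. In that case, try 0.5 M KCl alongside it.

If you have two hours, induce stressed and unstressed log-phase cells side by side in selective medium, with a no-pheromone control. Bring a plasmid-free strain if available, and add propidium iodide at about 2 µg/mL just before running.

Check for shmoos first. Live shmooing cells without GFP suggest plasmid loss, PI-positive ones are dead and can be gated out, and live non-shmooing cells that catch up by three hours were just delayed.

Also plate about 200 cells on YPD today and replica plate to selection once they've grown. If the plasmid-free fraction matches your shoulder, integrate the reporter.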